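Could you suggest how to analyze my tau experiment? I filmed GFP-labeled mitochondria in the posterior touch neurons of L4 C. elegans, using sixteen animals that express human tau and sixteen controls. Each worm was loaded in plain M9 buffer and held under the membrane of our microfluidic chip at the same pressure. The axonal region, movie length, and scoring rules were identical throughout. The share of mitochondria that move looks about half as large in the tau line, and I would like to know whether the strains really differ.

Compare the strains directly. A twofold gap would call for a check if only one group had received levamisole, which at 3 mM can roughly double the moving fraction while lowering anterograde speed. Your animals were all held mechanically in plain buffer, so that cannot explain your result.

For each worm, divide moving mitochondria by total mitochondria. Compare the two sets of fractions with Welch's t-test, and report the difference with its confidence interval. If the interval excludes zero, report reduced motility in the tau line.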